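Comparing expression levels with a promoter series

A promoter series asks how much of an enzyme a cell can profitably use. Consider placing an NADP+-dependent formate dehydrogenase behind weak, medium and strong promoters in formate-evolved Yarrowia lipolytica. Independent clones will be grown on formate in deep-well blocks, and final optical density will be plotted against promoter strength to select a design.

Final density reveals an enzyme's value only when other limits allow it to. In evolved Yarrowia, oxidative stress conceals this dehydrogenase's contribution: growth is unimproved until an antioxidant is supplied, whereupon density roughly doubles. The parent shows no such response. A flat promoter curve therefore cannot condemn the enzyme.

Replicate the parent and at least three clones per promoter with and without 10 mg/L butylated hydroxytoluene, equalizing the acetone carrier. Look for clones that surpass the protected parent and whose ratio to the parent increases beyond replicate error.

Is protection certain to work? No. The effect is established for one enzyme and lineage, at low density on 300 mM formate, and laboratories differ over whether extra NADPH elevates reactive oxygen species. Measure them in each group as fluorescence per OD (485/535 nm) after 30 minutes in 20 µM dichlorofluorescin diacetate. If treatment neither improves growth nor lowers the signal clearly beneath the untreated parent's, switch protection. If a design succeeds only when protected, retain it, overexpress SOD3 or GSR1, and repeat the staining.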